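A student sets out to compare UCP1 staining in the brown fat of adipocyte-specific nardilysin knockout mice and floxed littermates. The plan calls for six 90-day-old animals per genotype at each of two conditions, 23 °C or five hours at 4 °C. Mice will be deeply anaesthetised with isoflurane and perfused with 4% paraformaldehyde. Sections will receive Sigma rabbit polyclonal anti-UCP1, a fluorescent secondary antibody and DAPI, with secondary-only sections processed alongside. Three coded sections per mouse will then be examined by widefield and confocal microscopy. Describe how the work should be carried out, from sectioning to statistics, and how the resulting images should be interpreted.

I would cut matched interscapular regions at one thickness, block, permeabilise and stain all four groups together, then image the coded sections at fixed, unsaturated settings, using widefield for coverage and confocal for cellular detail.

Could the polyclonal be binding something else? Secondary-only sections reveal autofluorescence and secondary binding, but cannot test the primary. Still, UCP1 is so abundant in brown fat, and its relatives so scarce, that cross-reaction is unlikely to rival it. I would expect mitochondrial staining around droplets, with neighbouring muscle and unilocular white adipocytes nearly dark.

I also wonder about lipid. Cold or genotype can shrink droplets, packing more cytoplasm into each field and brightening it without adding UCP1. I would therefore measure background-subtracted intensity within cytoplasm, recording droplet area and nuclear density separately.

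I would average the three sections to one value per mouse and run a two-way ANOVA for genotype, temperature and their interaction, with six mice per group. A consistent cytoplasmic difference can then reasonably be read as a relative difference in UCP1, with immunoblotting to establish its size. Five hours of cold raises transcript much more than protein, so little temperature effect would be unsurprising, and staining does not measure thermogenic activity.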